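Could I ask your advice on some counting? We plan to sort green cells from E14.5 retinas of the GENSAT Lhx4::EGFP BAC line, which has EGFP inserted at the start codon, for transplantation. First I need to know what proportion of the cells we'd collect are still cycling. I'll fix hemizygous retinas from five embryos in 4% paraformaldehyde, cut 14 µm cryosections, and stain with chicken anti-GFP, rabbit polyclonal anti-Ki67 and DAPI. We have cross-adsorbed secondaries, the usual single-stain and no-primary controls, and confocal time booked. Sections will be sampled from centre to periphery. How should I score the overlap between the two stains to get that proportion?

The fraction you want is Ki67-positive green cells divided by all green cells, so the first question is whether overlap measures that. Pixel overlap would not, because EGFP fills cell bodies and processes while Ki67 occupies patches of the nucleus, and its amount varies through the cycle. The unit therefore has to be the cell, judged around each DAPI nucleus in single confocal planes, which also stops a green process wrapped around a progenitor from creating a false double positive.

Could the two stains coincide for a reason unrelated to cycling? A reporter described as inserted at the start codon can still carry a piece of the native protein, and an antibody against that protein may then bind the reporter itself. If you were using anti-LHX4 to validate the line, you would need to check the junction and the staining pattern before trusting the overlap. Your antibody is against Ki67, an unrelated protein, so retained LHX4 residues would give it nothing to recognise. You are also asking about the green cells themselves, so their fidelity to Lhx4 doesn't enter into it.

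I would go ahead as planned. Call green cell bodies with the Ki67 channel hidden, then score each nucleus as positive or negative against your controls, including mitotic figures. Divide double-positive cells by all green cells, counting several hundred per embryo from centre to periphery, and report the mean and spread of the five proportions.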